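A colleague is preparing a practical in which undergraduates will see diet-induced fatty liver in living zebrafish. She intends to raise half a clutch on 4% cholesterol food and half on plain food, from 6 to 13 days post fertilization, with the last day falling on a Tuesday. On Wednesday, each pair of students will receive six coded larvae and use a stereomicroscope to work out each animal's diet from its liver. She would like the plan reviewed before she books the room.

Book the room for Thursday, and give neither group any food for the 48 hours after Tuesday's last meal. By then, at 15 days, nearly every cholesterol-fed larva has a dark liver under transmitted light, and the plain-fed siblings still have clear ones.

Wednesday would show a difference between the groups, but this exercise asks students to identify individuals. On that day, something like one in four to one in three cholesterol-fed larvae looks clear. A pair holding three such larvae would more often than not assign at least one to the wrong diet, despite observing it correctly. That happens both after a morning meal and after a single day of fasting. Richer food will not rescue the Wednesday slot either, because even 8% cholesterol leaves around a third of livers clear in fed larvae.

The revised preparation runs as follows.

1. Make one food with 4% added cholesterol by weight, and put the plain food through the same preparation without it.
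2. Feed the sibling groups twice a day from day 6 to day 13.
3. After the final meal, move both groups to clean water so that no leftovers remain. Time that meal to fall 48 hours before class.
4. On day 15, have students view the coded larvae with the light coming from below, and record each liver as dark or clear before learning its diet.
5. For a numerical exercise, take photographs at one exposure and white balance, and have students divide the liver's mean gray value by that of the neighboring muscle.

She should rehearse with one clutch of the teaching stock, scoring it blind. A muddled result would call for a look at how the food was made and whether it was eaten, along with an Oil Red O stain for lipid. With a clean split in rehearsal, she should run the class on Thursday.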